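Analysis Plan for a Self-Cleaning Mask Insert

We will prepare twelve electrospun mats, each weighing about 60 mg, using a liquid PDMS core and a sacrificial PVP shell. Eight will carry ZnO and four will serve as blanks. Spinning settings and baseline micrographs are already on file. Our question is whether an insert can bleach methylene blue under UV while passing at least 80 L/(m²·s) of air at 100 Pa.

Ordinarily, ZnO would be mixed into the shell solution, but well-formed fibers made that way can end up as an unbreathable film, while retaining merely 1 wt% or so.

We will therefore spin all twelve without ZnO, cure them (100 °C, 24 hours), and give three ethanol rinses. Eight will then each receive 7.5 mg ZnO in 25 mL isopropanol, with two hours of 365 nm illumination at 5 mW/cm² for attachment. The airflow threshold will be applied after final rinsing and drying, before any bleaching results are considered.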